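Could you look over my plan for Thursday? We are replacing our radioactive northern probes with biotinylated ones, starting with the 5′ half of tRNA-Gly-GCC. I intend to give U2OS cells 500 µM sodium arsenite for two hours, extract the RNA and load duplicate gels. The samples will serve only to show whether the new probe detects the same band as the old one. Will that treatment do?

Yes, go ahead with arsenite. The choice of stressor becomes a problem when halves are offered as evidence of oxidation, because arsenite still induces them in the presence of the antioxidant N-acetylcysteine. That question calls for two hours of 100 µM menadione, whose effect the antioxidant eliminates. Menadione both frees RNases from RNH1 and inhibits the RTCB ligase, whereas arsenite only frees the RNases and peroxide only inhibits the ligase. You are comparing two probes on one RNA preparation, so the reason for cleavage has no bearing on your answer.

Prepare one treated batch and one untreated batch. Load matching dilution series on both denaturing gels, with a small RNA ladder, and transfer them identically. Hybridize one membrane with each probe. Accept the new probe if it finds an induced band at the same position, at the loading you normally use.

Expect a faint band, since only a percent or two of tRNA gets cut. Reports on these treatments vary between labs, so confirm induction with the old probe before blaming the new one for an empty lane.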